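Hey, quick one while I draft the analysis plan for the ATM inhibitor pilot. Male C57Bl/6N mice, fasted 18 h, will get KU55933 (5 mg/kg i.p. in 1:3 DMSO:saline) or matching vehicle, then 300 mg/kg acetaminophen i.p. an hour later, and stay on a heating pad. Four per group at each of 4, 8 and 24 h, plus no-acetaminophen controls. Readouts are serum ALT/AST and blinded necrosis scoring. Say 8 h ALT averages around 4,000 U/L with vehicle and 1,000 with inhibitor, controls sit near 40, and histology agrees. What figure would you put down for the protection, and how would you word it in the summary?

Acetaminophen is mostly conjugated and cleared, while a fraction is oxidised to NAPQI, which depletes glutathione and initiates necrosis. DMSO inhibits that oxidation and could mask injury at this dose. However, both arms receive it, and an ALT of 4,000 U/L shows that ample injury remains. It affects the setting of the comparison without explaining the difference.

KU55933 could itself reduce NAPQI formation or act further downstream. Either would be real protection, but attributing it to ATM would need evidence of target engagement and early glutathione or adduct measurements.

Damaged hepatocytes then release ALT, which accumulates in serum and is gradually cleared. Altered clearance or assay interference would have to remove three quarters of the signal, and neither would improve histology. Delayed injury remains possible, and the 24 h group addresses that.

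The figure to record is about 75%, since subtracting baseline barely changes it (3,000/3,960, or 76%). Suitable wording is: “In fasted male C57Bl/6N mice, KU55933 pretreatment reduced mean serum ALT 8 h after acetaminophen by approximately 75% relative to DMSO-containing vehicle (1,000 versus 4,000 U/L; four mice per group), with correspondingly less necrosis on blinded scoring.” The necrosis scores and other time points should be reported separately.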